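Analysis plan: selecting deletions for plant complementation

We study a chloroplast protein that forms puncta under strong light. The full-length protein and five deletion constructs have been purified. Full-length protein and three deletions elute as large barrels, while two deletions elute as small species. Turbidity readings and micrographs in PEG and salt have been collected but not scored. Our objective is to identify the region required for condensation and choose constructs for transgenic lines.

Under crowding, intact oligomers can aggregate even when their subunits are able to form droplets, because assembly ties up flexible regions. The existing data therefore confound assembly with the ability to condense. We will assign regions only after comparing all constructs as free subunits.

1. Each construct will undergo urea titration with light scattering and circular dichroism. We will adopt the lowest common concentration that dissociates barrels and preserves cores, accepting some loss of helicity. Constructs that unfold first will be reported as untestable. The approach is also unsuitable if oligomerization drives condensation.

2. Protein will be premixed with urea before contact with PEG or salt, and the chosen concentration will be maintained in the assay. Provisional final conditions are 32 µM protein, 3 M urea, 100 mM NaCl, 10% PEG 8000 and 20 mM HEPES, pH 7.6. They originate from one protein and may need adjustment.

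3. For premix fraction f, the added solution will contain (final urea − f × premix urea)/(1 − f). A 4 M premix at f = 0.6 requires 1.5 M.

4. Turbidity at 350 nm will be read after five minutes at room temperature, and DIC images taken after fifteen. Classification will rest on images, as barrels, aggregates and droplets all scatter.

5. Each construct will be compared in buffer, urea, PEG with salt, and PEG with salt and urea. Deletions will also be made in an assembly-defective background. Droplets from that parent without urea will support disassembly over denaturation.

6. Protein and salt concentrations will be mapped in that background, since urea could hide weak condensation.

7. Fluidity will be assessed separately by fusion or photobleaching recovery.

A deletion will advance to plants if it impairs droplet formation relative to equally disassembled full-length protein. These assays alone will not show that the chloroplast puncta are condensates.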